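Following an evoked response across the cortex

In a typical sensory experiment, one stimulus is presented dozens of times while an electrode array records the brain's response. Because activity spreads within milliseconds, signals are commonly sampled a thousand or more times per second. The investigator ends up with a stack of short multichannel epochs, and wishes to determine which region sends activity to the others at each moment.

The General Linear Kalman Filter addresses this question by tracking autoregressive coefficients through time. The crucial decision is when to combine trials. A joint fit responds rapidly, but at high sampling rates and ordinary adaptation constants of about 0.02, its variance can obscure the true source. Close agreement between model and data offers no protection. Averaging connectivity from individual trials is more reliable, although it delays the peaks.

Choose an order equal to the longest expected delay times the sampling rate Fs. Near 2000 Hz, begin with both constants at 0.02–0.05. For each trial, transform the lag coefficients into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs). Then average the squared partial directed coherence from j to k, |A_kj|² / Σ_m |A_km|², over trials and frequencies.

Joint fitting suits questions of precise timing when timescales are already known. It requires antialiased downsampling to around 500 Hz with proportionally fewer lags or, more tentatively, constants near 0.001.

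All these values are provisional. Verify that a known source has the greatest outflow, and that it keeps this lead under neighboring settings.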